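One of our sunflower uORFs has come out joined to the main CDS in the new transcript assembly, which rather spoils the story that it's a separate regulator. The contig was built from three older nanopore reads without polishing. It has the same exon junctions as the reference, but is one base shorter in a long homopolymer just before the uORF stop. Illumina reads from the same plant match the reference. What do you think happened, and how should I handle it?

This is almost certainly a nanopore homopolymer error. Older reads often drop a base in long runs, and because the error is systematic, three reads can easily agree on it. The deletion shifts the frame, so the uORF misses its stop and runs into the main CDS. With Illumina reads from the same plant matching the reference, your separate uORF stands.

Correct the contig by polishing with the Illumina reads, using Pilon for example, or edit that base and record the evidence. Take a quick look in IGV at uniquely mapped reads spanning the whole run with sequence on both sides, and save a screenshot. A few length variants are normal from slippage. Then repeat the ORF prediction and confirm that the stop is back in frame. You only need Sanger sequencing of cloned cDNA if a substantial share of good Illumina reads turns out to carry the deletion.

I'd polish the whole assembly before using it for other ORF calls, since other transcripts with low coverage will have the same problem. Alternatively, keep the nanopore exon structures and extract their sequences from the reference genome with gffread.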